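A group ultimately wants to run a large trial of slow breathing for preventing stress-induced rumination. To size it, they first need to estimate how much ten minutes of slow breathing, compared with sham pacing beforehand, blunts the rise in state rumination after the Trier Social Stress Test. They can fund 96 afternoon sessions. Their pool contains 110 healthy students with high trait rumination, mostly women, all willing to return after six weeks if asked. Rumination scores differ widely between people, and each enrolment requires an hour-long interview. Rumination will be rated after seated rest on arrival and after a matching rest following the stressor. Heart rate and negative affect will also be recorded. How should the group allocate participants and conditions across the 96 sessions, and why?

Ninety-six sessions can cover 96 people once or 48 people twice. Wide differences between people, hour-long interviews and willingness to return all make a crossover attractive. However, the outcome is a rise from a baseline measured the same afternoon, so much of the stable variation is already accounted for. A crossover adds precision only insofar as a person's rise repeats across visits.

That depends on the stressor working similarly twice. The Trier test relies on novelty and an unexpectedly unresponsive panel. Returning participants know what is coming, and six weeks will not erase that. Some may ruminate less, while these habitual ruminators may also arrive already dwelling on their first performance, shifting the baseline itself.

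Counterbalancing would remove a simple drop at the second visit. It would not fix a breathing effect that changes once the stressor is familiar, or a first treatment that alters how the event is remembered. With 24 people per order, such an interaction would be hard to detect, and retreating to first visits would discard half the sessions. Experiencing both pacing rates could also reveal the sham, which matters for a self-reported outcome.

The objections to single visits are milder. The pool of 110 covers 96, albeit with little slack, and 48 extra interview hours are a tolerable cost when a large trial depends on the estimate. Afternoon scheduling limits time-of-day variation, and the female majority affects generalization without biasing a randomized comparison. Heart rate and negative affect are useful secondary outcomes, but could not repair a distorted second exposure.

The group should randomize 96 students to one session each, 48 to slow breathing and 48 to sham, stratified by sex and trait rumination, and compare post-stressor rumination adjusted for the arrival rating. As precautions, they should keep the panel blind to allocation and size the later trial on a conservative value, since the confidence interval will span roughly 0.4 standard deviations either side of the estimate. I am fairly confident in this allocation. Distortion on repetition is a risk and not a certainty, but a crossover this small could not rule it out.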